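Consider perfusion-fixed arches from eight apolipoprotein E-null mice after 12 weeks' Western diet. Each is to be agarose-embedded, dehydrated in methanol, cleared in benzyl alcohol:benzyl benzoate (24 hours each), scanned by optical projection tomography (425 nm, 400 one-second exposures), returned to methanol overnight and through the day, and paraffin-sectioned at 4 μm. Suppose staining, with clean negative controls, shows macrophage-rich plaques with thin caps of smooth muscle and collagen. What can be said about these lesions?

I picture a macrophage inside one of these plaques. Within minutes of perfusion its proteins are being cross-linked, so it cannot migrate, digest collagen or change phenotype during the later waits. Warm agarose surrounds it, methanol removes its water, and the clearing mixture replaces the methanol and dissolves its lipid droplets. It then sees violet light for 400 seconds, under seven minutes, before returning to methanol and entering wax.

Could that journey erase enough actin or collagen to make a thick cap look thin? It would have to remove signal from much of the cap while leaving macrophage staining strong. Yet fixed proteins routinely survive alcohol, xylene and hot wax, and fibrillar collagen is especially robust. A few minutes at 425 nm might bleach some autofluorescence, but should do little to epitopes. Clean negative controls cannot exclude signal loss, but the smooth muscle and collagen are staining, and the underlying media gives me a positive comparison in each section. I think selective damage is unlikely.

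I also expect dehydration to shrink the tissue, perhaps by roughly 10–20% in length. That affects absolute thickness, as in ordinary paraffin histology, but cap and core shrink together closely enough to preserve the architecture.

I would therefore take the staining as reflecting the lesions at fixation: these are macrophage-rich atherosclerotic plaques with thin fibrous caps containing smooth muscle and collagen, as is plausible after this diet. I can relate their composition to the tomographic volumes, although extracted lipid will appear only as vacuoles and clefts, and thin caps alone do not show that they would have ruptured.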